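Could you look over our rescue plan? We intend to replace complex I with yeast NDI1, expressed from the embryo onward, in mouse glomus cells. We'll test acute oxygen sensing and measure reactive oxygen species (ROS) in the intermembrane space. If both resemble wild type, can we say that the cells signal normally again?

Hypoxia normally moves ROS in opposite directions, up in the intermembrane space and down in the matrix. NDI1 sends both up, even with complex I present, so whichever enzyme makes those ROS, your readout will miss the change. Record matrix-targeted roGFP's 400/484 nm excitation ratio, which increases with oxidation, before, during and after hypoxia. Use otherwise GFP-free knockout and wild-type cells, each with and without NDI1, and check the probe with 0.1 mM hydrogen peroxide. If sensing returns but the matrix differs from unmodified wild type, report restored function with altered matrix signaling.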